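A detector cannot tell your target from anything else that glows or absorbs at its wavelengths, and I am writing with two examples.

The springs of jumping insects contain resilin, a rubbery protein that fluoresces blue. So does the cuticle around it, and anyone measuring blue volume tends to find too much resilin. Staining gives the protein a separate signal.

Spore researchers estimate dipicolinic acid from the ultraviolet absorbance of boiled extracts. Mutants with almost none can look normal because unidentified material absorbs there too, so each preparation needs its own unboiled control.

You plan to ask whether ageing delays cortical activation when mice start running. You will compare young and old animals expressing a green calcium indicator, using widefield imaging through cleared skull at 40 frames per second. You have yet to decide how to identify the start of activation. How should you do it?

Your channel is shared too, so another material could set the apparent timing. Blood is your cuticle, and like the spores' background it may differ between groups. Vascular ageing could then pass for neural delay.

Through cleared skull, running can make even calcium-insensitive GFP brighten quickly and fade slowly, and you cannot assume that 405 nm correction prevents this. Image matched GFP-only mice at both ages, with identical processing and similar speeds. Estimate onset from when the indicator clearly exceeds its age-matched control. If you can, switch to glass windows, which largely remove the fast artifact, and retain the controls for the lingering slow one.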